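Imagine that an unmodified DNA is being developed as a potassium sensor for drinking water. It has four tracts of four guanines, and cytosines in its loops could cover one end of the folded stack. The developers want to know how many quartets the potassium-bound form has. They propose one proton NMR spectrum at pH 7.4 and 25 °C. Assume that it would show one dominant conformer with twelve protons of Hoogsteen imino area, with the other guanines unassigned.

Question 1. Why would that spectrum not settle the count at three?

Four guanines remain unplaced, and they might lie under the cytosines. In one bromoguanine-substituted DNA, such a quartet stays in the fold while its imino signal disappears near neutrality. Whether unmodified DNA does this is unsettled, so the developers should test their own strand.

Question 2. What should they measure?

They should add acid to the already folded sample in increments, collecting spectra at 25 °C until they reach pH 4. They should skip reannealing, which could redistribute the conformers. Because iminos can overlap, they should count by area, dividing the dominant conformer's largest Hoogsteen imino total by four times the area of one of its protons.

Question 3. How should they act on the result?

If nothing changes, they should accept three. If an extra set of aromatic peaks emerges, they should suspect a different fold and not assign its count to the sensor. If the total reaches sixteen while the original fold keeps its share, and H1–H8 NOEs tie the newcomers to a quartet rather than a loop or tail, they should describe the sensor as having four.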